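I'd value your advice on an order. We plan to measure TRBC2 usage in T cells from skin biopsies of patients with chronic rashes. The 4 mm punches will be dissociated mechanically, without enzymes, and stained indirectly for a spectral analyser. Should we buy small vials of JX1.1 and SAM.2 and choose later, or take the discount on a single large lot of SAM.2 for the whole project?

With skin, people generally worry about proteases stripping epitopes, which your mechanical preparation avoids. What matters here is committing to a probe because it names the right target. A probe can bind that target yet lift only some cells above background, and buying one lot merely preserves the shortcoming.

SAM.2 can do this, counting fewer TRBC2 cells than JX1.1 by a margin that changes between donors. An ordinary rash might then appear to harbour a TRBC1 expansion, even after normalising to single positives. Labs have had differing results, and skin needs its own check.

So buy the small vials, along with directly conjugated JOVI.1 against TRBC1. Co-stain blood from several healthy donors and gate live, single CD3+TCRγδ− lymphocytes. Look for two clear clusters, about 1–2% double positives and no more than 3% double negatives, then confirm separation in a skin preparation. Don't economise by using JOVI.1 alone, which is a fallback for healthy cells with two clean peaks: activated or malignant skin cells may have lost surface receptor. Order whichever pair passes, and report TRBC2 out of all αβ T cells.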